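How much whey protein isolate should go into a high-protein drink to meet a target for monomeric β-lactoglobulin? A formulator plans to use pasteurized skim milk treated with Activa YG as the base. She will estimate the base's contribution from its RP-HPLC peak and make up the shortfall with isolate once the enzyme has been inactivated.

Isolate mass = (target monomer mass − monomer mass in the base) ÷ the isolate's monomer fraction. Any overestimate for the base therefore means too little isolate.

Using peak area assumes that the signal falls when monomer is lost. In this treated milk, however, whey peaks can rise while monomer bands fade with dose, so area cannot supply that term.

She should compare the base with identically heated enzyme-free milk by non-reducing SDS-PAGE. Matching bands support using the control's content. If the base's band is weaker, she should try calibrated densitometry for the missing figure before fixing the recipe.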